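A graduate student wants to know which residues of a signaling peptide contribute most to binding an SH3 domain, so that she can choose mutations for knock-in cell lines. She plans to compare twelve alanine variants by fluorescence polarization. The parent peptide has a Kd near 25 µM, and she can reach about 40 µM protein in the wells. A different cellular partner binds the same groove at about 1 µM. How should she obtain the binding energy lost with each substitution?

Start with the signal. If binding leaves brightness unchanged, anisotropy is r = r_free + f × (r_bound − r_free), where f is the fraction of tracer bound.

Mass action gives free protein as Kd × f/(1 − f). Adding the protein bound to tracer, whose total concentration is L, gives total protein:

P = Kd × f/(1 − f) + f × L.

Half binding therefore needs about 25 µM for the labeled parent, and an unreachable 250 µM for a tenfold weaker variant. Labeling each variant would blur the most important differences and risk insolubility.

Nothing in these equations requires the tracer to be her peptide. She should label the tighter partner, verify its solubility and Kd, and work near 1 µM protein.

An unlabeled competitor at total concentration I adds one term. With free protein p,

P = p + L × p/(Kd + p) + I × p/(Ki + p).

She should first confirm that the unlabeled parent displaces the tracer toward baseline, then fit Ki for each variant. The energy lost is RT ln(Ki_variant/Ki_parent). Variants that barely displace give only lower bounds.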